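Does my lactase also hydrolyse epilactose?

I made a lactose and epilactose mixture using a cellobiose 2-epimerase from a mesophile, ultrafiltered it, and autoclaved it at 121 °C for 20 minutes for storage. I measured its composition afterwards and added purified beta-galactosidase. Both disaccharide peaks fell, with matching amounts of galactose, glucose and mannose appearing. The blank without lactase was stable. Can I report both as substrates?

Best answer: Dismissing this as epimerase carryover would throw away a sound result. That problem arises when filtration is the only removal step and surviving activity converts a non-substrate into the isomer being consumed. Your mixture was also autoclaved, which destroys the activity of a mesophilic epimerase, and you measured the starting composition after heating. The blank excludes background breakdown, while glucose and mannose account for the lost lactose and epilactose respectively. Go ahead and report both as substrates, showing the depletion curves alongside the products.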